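Benchmark iPSC-derived alveolar type 2 cells without MRC5 feeders

When comparing established iPSC-derived alveolar type 2 cells (iAEC2s) with primary AEC2s by single-cell RNA sequencing, it is natural to grow both identically, in Matrigel on inserts with the MRC5 fibroblasts that support primary cells in CK+DCI medium (CHIR99021, KGF, dexamethasone, cAMP and IBMX). Instead of making the comparison fair, the fibroblasts change the iAEC2s. Within seven days, at five fibroblasts per iAEC2, they lower SFTPC and NKX2-1 and cause a subset high in KRT17, KRT8 and CLDN4 to appear, resembling the transitional cells of fibrotic lungs. The insert format alone does not do this. Primary adult AEC2s respond differently, and most still express SFTPC after 21 days with the same fibroblasts and medium, though less than before culture.

The KRT17-positive cells may arise by conversion of SFTPC-positive iAEC2s, but outgrowth of an existing minority isn't ruled out. How the fibroblasts act is unknown.

Grow the iAEC2s feeder-free in CK+DCI, either in Matrigel droplets at 400 cells/µL or at 10,000 cells per 24-well insert in 100 µL of 1:1 Matrigel and medium. Feeder-free iAEC2s keep SFTPC and correlate highly with both cultured and uncultured primary AEC2s, whereas cocultured iAEC2s correlate less well. Expect them still to be more proliferative and less mature than primary cells. Feeder-free culture does not fully prevent drift, as KRT17 and KRT8 rise over a two-week culture, though less than with fibroblasts.

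Staggered plating works for capturing both populations on one day at similar confluence. Seed 5,000 sorted primary AEC2s with 50,000 MRC5 cells per insert 21 days before capture, and leave them unpassaged. Plate the faster-growing iAEC2s seven days before capture. Include uncultured AEC2s from the same donors, because cultured primary cells have lower maturation and immune transcripts. Sort live cells, selecting EPCAM-positive cells from cocultures, and do not gate on an SFTPC reporter, which would hide drift. Feeders and culture duration differ between groups, so do not attribute every difference to cell origin.

The fibroblast effect is established for the SPC2-ST-B2 line with MRC5 in CK+DCI. Don't assume that other lines, fibroblasts, ratios, media or feeder-dependent differentiation protocols behave the same way, or that they are safe. Start feeder-free with other established lines too.

If you need matched coculture, first split one iAEC2 suspension onto inserts with and without your fibroblasts, and measure SFTPC and KRT17 by qPCR in EPCAM-sorted cells on day seven. Matching conditions is reasonable when both populations keep their identity in them. Otherwise, benchmark iAEC2s feeder-free, even when the primary cells are grown with feeders.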